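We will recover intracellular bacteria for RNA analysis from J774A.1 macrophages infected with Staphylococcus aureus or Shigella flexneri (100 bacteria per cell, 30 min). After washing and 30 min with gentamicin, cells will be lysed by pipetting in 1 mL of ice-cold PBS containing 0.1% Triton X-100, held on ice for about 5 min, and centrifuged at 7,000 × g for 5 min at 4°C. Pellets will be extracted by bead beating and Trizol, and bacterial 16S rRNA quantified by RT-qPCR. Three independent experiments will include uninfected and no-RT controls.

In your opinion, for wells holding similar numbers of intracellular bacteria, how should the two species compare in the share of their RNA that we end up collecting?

The straightforward expectation is that both species will be recovered with broadly similar efficiency. Triton opens the macrophages, the released bacteria remain intact, and 5 min at 7,000 × g is ample to pellet either cocci or rods from 1 mL. Bead beating with Trizol then opens both, including the thick staphylococcal wall that Trizol alone handles poorly.

This would fail if the detergent ruptured one species before the spin, because its RNA would be discarded with the supernatant. Shigella might seem vulnerable because its peptidoglycan is thin. However, its outer membrane and lipopolysaccharide form an effective barrier to nonionic detergents, and the buffer contains no EDTA or lysozyme to weaken that envelope. S. aureus has no outer membrane, but it tolerates brief exposure well, and Triton-induced autolysis depends on wall enzymes acting over much longer periods in the warm. About ten minutes in cold 0.1% Triton, including the spin, is mild treatment, and comparable concentrations are routinely used to release both organisms alive for colony counts. Losing 16S rRNA would also require damage large enough for ribosomes to escape, or substantial degradation, and neither is likely under these conditions.

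The straightforward expectation therefore holds. Most cells of both species should reach the pellet with their RNA inside, and the shares collected should be comparable, with ordinary handling losses and no substantial bias from the Triton step.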